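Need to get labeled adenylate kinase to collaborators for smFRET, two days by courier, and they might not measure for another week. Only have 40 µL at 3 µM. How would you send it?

I'd send it as small, flash-frozen aliquots on dry ice, so the extra week doesn't matter. Adenylate kinase generally tolerates a single freeze well, and you have plenty: 1 µL of your stock makes 60 mL at 50 pM. The main risks are adsorption, evaporation and repeated thawing.

Keep it as concentrated as you can in its current buffer, adding glycerol to about 10% and Tween 20 to 0.01% from concentrated stocks. Check that your collaborators are happy with both, although they will be diluted to almost nothing. Make roughly eight 5 µL aliquots in small, tightly sealing low-binding tubes, freeze them in liquid nitrogen, and keep three at −80 °C in case the parcel is lost. Before shipping, thaw one of yours and compare it with a little unfrozen material, by FRET with and without Ap5A if you can, or by activity.

Wrap the tubes in foil and seal them in a barrier bag, because CO2 can get in and acidify small samples. Use about 5 kg of dry ice in a thick, vented foam box, with the courier's dry ice label (UN1845). Ship on Monday or Tuesday, and if it crosses a border, add more ice and book a service that replenishes it.

Ask them to put the tubes at −80 °C on arrival and leave them unbagged for a few days, which lets any CO2 escape. They should thaw one per measurement day, spin it for 10 minutes in the cold, and dilute in steps into buffer containing 0.01% Tween 20, making the picomolar dilution just before measuring. Include the buffer recipe, dyes, labeling positions and a reference histogram if you have one.

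If your variant dislikes freezing, or dry ice is impractical, send it in 50% glycerol on cold packs for storage at −20 °C. Plain buffer at 4 °C is also reasonable if you already know this construct keeps for two weeks.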